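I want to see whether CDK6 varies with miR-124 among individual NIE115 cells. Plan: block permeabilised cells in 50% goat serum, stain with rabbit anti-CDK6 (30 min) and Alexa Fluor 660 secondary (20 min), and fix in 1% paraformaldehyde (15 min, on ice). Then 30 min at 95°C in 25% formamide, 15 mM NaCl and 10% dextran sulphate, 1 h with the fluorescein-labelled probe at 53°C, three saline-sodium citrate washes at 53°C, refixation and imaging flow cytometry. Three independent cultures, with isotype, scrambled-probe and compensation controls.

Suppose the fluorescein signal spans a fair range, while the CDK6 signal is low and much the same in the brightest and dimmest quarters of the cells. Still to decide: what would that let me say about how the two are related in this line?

Let's follow the CDK6 label through the heating step. We attach two antibodies noncovalently, then secure them with just 15 minutes of ice-cold 1% paraformaldehyde, which makes few crosslinks. Next we give them 30 minutes at 95°C in formamide.

Now we compare rates. Formaldehyde crosslinks last roughly days in the cold, but reverse over minutes to tens of minutes near boiling, which is how antigen retrieval works. IgG unfolds at roughly 60–80°C, so at 95°C it loses its grip quickly. We are effectively stripping the stain. The dye may survive, but much of it will leave with the antibodies during the hot washes, and what remains may be trapped nonspecifically. CDK6 itself may also escape.

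The miRNA probe arrives after this treatment, so it can still give a spread of signals. Our controls would not expose the loss, because an isotype stays dim either way. If specific staining falls near background, even a severalfold CDK6 difference between the quarters could vanish.

We therefore could say nothing reliable about the relationship, including that the two are independent or that miR-124 keeps CDK6 low. The likeliest explanation is a stripped stain. We should split a stained, CDK6-positive sample and compare it before and after heating, alongside the isotype. Then we should prehybridise at 53°C, since a short miRNA needs no 95°C melt, or stain after hybridisation once we know the epitope survives. The comparison becomes meaningful when CDK6 is clearly above background after the whole procedure.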